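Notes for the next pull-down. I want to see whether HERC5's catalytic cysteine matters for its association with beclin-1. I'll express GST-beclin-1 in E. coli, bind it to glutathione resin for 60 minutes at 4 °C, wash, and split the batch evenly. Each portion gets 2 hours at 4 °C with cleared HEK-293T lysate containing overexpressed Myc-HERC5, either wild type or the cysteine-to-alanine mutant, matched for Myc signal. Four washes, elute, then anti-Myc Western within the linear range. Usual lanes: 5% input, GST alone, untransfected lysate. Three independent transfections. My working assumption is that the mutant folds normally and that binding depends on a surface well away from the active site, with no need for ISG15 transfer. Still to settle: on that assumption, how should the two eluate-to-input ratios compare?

Overexpressed HERC5 is a large protein, and some could stick to GST or the resin without touching beclin-1. That matters for a comparison because equal background in both eluates could make two different binders look alike. To do so, though, it would have to make up a substantial share of the signal, and the GST-alone lane measures exactly that under the same incubation and four washes. The untransfected lysate separately reveals any anti-Myc cross-reaction with the bait or other proteins. A normally folded point mutant has no reason to be stickier than wild type, so with the beclin-1 signal well above GST alone, this does not affect the comparison.

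The substitution itself removes the thiol that carries ISG15 as a thioester. On my working assumption, binding needs neither that chemistry nor that part of the protein, so affinity should be unchanged. Nor is wild type likely to modify much of the bait during the incubation, since the lysate is cold and diluted, has no added ATP, and comes from unstimulated 293T cells with little ISG15 machinery.

The remaining quantities are matched. Both portions come from one batch of loaded resin, the Myc inputs are equal, and the blot is read within its linear range. The same fraction of each protein should therefore be captured and survive washing.

The two eluate-to-input ratios should be about the same, giving a mutant to wild-type value near 1. Each input signal gets multiplied by 20 to express recovery as a fraction of the total, allowing for how much eluate is loaded. I will calculate the comparison within each transfection and expect ordinary Western scatter of roughly 20 to 30%, with no consistent direction across the three. That outcome would support the catalytic cysteine being dispensable for association with beclin-1 in this assay.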